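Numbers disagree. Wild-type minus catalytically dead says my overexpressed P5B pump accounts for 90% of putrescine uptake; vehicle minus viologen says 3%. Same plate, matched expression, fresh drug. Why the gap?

Most likely, viologen barely inhibits this uptake under your conditions, and the 90% is the number to trust. The dead mutant measures dependence on pump activity, whereas the drug measures viologen sensitivity. Those agree only if the drug fully and selectively blocks that route. Benzyl viologen can spare uptake driven by overexpressed ATP13A4, though other P5B pumps and host cells may differ.

There are three explanations worth testing:

- The route is probably insensitive, perhaps because viologen acts on an entry step that doesn't limit uptake in these cells. If so, stop using it to define activity. Pilot the competing substrate methylglyoxal bis(guanylhydrazone), or MGBG (10 µM, 30-minute pretreatment), looking for a drop in wild-type cells only. Check viability, since it is nonspecific and can harm overexpressers.
- Uptake may have plateaued or depleted the substrate, letting inhibited cells catch up. Shorten the incubation and keep consumption below 10%.
- Putrescine may be outcompeting the drug. Lower it tenfold, preincubate with viologen for 90 minutes, and keep the drug present throughout.

Run both lines with and without drug at 2, 5, 15 and 30 minutes, at both putrescine concentrations. Inhibition only at early times indicates a plateau, inhibition only at low substrate suggests competition, and none during linear uptake supports insensitivity. Include a known sensitive line, since fresh drug isn't necessarily an effective dose.

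Report wild-type minus dead as pump-dependent uptake, ideally with an empty-vector control to check that the mutant isn't suppressing the baseline.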